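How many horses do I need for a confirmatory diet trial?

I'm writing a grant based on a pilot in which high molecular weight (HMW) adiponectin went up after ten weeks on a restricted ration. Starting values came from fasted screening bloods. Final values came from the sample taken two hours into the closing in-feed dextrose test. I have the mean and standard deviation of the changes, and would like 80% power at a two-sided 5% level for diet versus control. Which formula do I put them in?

Best answer: Replace both inputs first. Dextrose feeding can itself put HMW adiponectin up by a fifth to a half within two hours, despite steady total adiponectin. Your pilot's change includes that response, and its standard deviation includes variation in that response. Sample size depends on the inverse square of the effect, so if only half the gain is real, you need about four times as many horses at the same variability.

Measure HMW in plasma saved from just before the closing meal, then recalculate each change from screening. A flat discount won't work because horses respond so differently.

Now use n per group ≈ 2 × (1.96 + 0.84)² × s²/d², where s is the standard deviation of resting changes and d is the between-group difference in change you want to detect. Round up and allow for dropouts.

Without saved plasma, acknowledge that the pilot cannot isolate a diet effect. Choose a clinically worthwhile d and estimate s from repeated resting samples. Throughout the trial, draw HMW before feeding, after at least three hours without hay or concentrates.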